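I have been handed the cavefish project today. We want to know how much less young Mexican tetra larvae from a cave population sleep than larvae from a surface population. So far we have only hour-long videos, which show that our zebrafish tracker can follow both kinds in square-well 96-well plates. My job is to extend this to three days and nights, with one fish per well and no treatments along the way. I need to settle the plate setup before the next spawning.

My first instinct is to add water each morning, but that only resets the salts after they have built up. Concentration goes as 1/(1 − f), where f is the fraction evaporated, so losing a tenth would mean about 11% more salt per volume, followed by a sudden drop. The two populations might react differently to that.

Zebrafish aged 4 to 7 days tolerate being sealed under optical adhesive film, despite the worry about air, and reportedly behave more robustly. Steadier salinity is only the likely reason. I cannot assume tetras have the same oxygen needs, so I will pilot both populations, splitting siblings between sealed and refilled plates and watching health and activity to the end.

For sealing, I will fill to rim height, wipe the rims dry, roll qPCR film across, and press around each well. I will check thresholds against video through the film in light and darkness. Wells with bubbles get excluded because tracking there is unreliable, and the pilot will tell me how many spares to load.

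If both populations do well, I will seal every experimental plate, leave it untouched, and recheck for bubbles and leaks before analysis.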